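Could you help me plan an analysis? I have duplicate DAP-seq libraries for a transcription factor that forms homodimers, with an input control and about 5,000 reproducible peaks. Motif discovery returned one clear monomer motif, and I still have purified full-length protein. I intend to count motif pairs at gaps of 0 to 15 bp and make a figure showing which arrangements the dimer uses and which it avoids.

Count the pairs, but don't label tight arrangements as avoided yet. At about 0–1 bp, one half can lose its resemblance to the monomer, hiding even your most frequent dimeric site.

Your peaks undersample long motifs, so put that protein through high-throughput SELEX with long random inserts. Build full-length matrices from enriched seeds and their single-mismatch neighbors, leaving both halves free. Compare hits in real and shuffled peaks. Then replace the informative bases in any unusual half and rescan. Unless hits fall severalfold, the normal half may explain the enrichment.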